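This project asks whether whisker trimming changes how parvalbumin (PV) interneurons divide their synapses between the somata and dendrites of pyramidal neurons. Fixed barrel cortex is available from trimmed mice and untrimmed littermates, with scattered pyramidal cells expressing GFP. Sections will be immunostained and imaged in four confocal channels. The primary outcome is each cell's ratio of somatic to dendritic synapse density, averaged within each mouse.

**Markers.** We will image GFP, PV, synapsin and GABA-A receptor α1. We will not require the customary marker, gephyrin, because it can miss up to about a third of somatic PV synapses against about a tenth on dendrites. That imbalance would depress our primary outcome.

**Scoring.** A synapse will be a synapsin-positive PV bouton that touches the GFP cell and apposes an α1 punctum on its surface, with a 3D edge gap no greater than 0.15 µm. Size and intensity thresholds will be set against background, then varied.

**Calibration.** Because α1 may also miss synapses, we will identify a subset by correlative electron microscopy and measure the fraction detected, separately for each compartment and treatment group. Shifting the α1 channel will estimate false positives. For each compartment:

corrected count = (confirmed count − false positives)/detection rate.

**Reporting.** Total contacts, confirmed contacts and corrected densities will be tabulated by cell and compartment. If a trimming effect differs between total and confirmed contacts, we will flag marker coverage as a possible explanation.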